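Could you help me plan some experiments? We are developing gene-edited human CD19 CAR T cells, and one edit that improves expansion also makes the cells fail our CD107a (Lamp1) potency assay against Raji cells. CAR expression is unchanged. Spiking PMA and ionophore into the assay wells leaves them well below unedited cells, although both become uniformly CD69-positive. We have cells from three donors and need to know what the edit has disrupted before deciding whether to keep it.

Your first job is to learn whether the edited cells can hold on to Raji cells. PMA and ionophore substitute for antigen receptor signals, but leave the need for integrin engagement in place. Poor attachment can thus look like broken exocytosis, even with normal CD69 and a properly polarised centrosome.

That picture rests mainly on cultured mouse T cells, and reports from other groups are mixed. CAR cells may differ, so let your unedited cells show whether it applies.

Start with the decisive plate. For each donor and product, compare unstimulated cells, drugs, targets, and drugs with targets. Use 10 ng/mL PMA and 1 µM A23187 initially, and vary antigen density if possible. Include LFA-1 blockade at 10 µg/mL with a matched isotype, and measure CD107a and CD69 after 90 minutes. Confirm ICAM-1 on your targets, bearing in mind that other integrins may carry a response that resists blockade.

Calculate how much CD107a the targets add over drugs alone. Losing just this increment favours a contact problem. A weaker response to drugs alone favours a secretory problem, but only if unedited cells respond convincingly.

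Second, quantify attachment. Label effectors and targets in different colours, mix 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Score two-colour events divided by all T cell events.

Third, adapt the usual peptide-MHC bead test by coating beads with CD19, with or without ICAM-1. The two proteins must sit on the same bead. Failure to benefit from ICAM-1, when unedited cells do, implicates the LFA-1 pathway.

If these results point to integrins, assess binding on ICAM-1 surfaces and pulling with DNA tension probes. Binding can persist without pulling, although force's separate contribution is less established.

If contact is sound, investigate granule transport, docking and fusion. Until then, record that the edit impairs degranulation despite receptor bypass, at an unresolved step.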